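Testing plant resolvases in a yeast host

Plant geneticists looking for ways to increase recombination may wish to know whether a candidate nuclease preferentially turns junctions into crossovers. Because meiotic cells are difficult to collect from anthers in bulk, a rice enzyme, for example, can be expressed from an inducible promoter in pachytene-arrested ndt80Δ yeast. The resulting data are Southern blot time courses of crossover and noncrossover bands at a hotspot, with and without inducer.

The bands in such blots arise from two sources. One is cleavage of stored double Holliday junctions. The other is repair of breaks that continue to form throughout the arrest, which yields mainly noncrossovers. An uninduced culture would correct for the second source only if the nuclease left it alone. However, a nuclease probably also cleaves the young intermediates, replacing noncrossovers that would have appeared anyway. An enzyme making equal amounts of both products can thus seem to add only crossovers.

The remedy is to close the second source after the junction pool has filled. In a Rec104 anchor-away strain, rapamycin is added at 1 µg/mL once roughly 80–85% of cells are fully synapsed. Breaks subside over about an hour. The enzyme is induced only when product formation has ceased, which is verified in a culture receiving rapamycin alone. The rise in crossovers over the next four hours is divided by the rise in noncrossovers in that same induced culture. A quotient well above one indicates bias on these junctions, although it does not predict recombination in the plant.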